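Does a mutation stay selective when it is copied into a related protein? In flies, exchanging certain domains protects the guidance receptor Robo1 from cleavage. The same exchange in Robo3 leaves cleavage intact in cultured cells, and instead disrupts contact with a partner that increases its presence at the surface. A borrowed design can thus harm a function that nobody set out to change.

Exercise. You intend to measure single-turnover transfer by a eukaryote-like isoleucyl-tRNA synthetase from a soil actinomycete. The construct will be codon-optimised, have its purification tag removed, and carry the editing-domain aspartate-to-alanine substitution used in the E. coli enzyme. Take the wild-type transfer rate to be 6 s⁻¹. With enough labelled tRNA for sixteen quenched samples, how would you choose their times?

Solution. This design is also borrowed. The E. coli enzyme, whose transfer rate survives the substitution, stands where Robo1 does, and your enzyme stands where Robo3 does. The function at risk is synthesis. Should it slow, a wild-type schedule would waste scarce tRNA on the foot of the curve.

The substitution slows transfer three- to fourfold in the eukaryote-like Streptomyces griseus enzyme, by an unknown route. That is only one orthologue, so treat one third of your wild-type rate, 2 s⁻¹, as a first guess to be tested.

Preform the adenylate and add limiting tRNA. Quench one sample at three wild-type half-lives, 350 ms, and another at forty, 4.6 s. After background subtraction, their ratio, f, should be about 0.88 if transfer is unchanged and 0.5 if it is threefold slower. Obtain k from −ln(1 − f)/t, and place five samples at 0.25, 0.5, 1, 2 and 4 mutant half-lives. Use the remainder to verify the plateau and to see whether k holds at double the enzyme concentration.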